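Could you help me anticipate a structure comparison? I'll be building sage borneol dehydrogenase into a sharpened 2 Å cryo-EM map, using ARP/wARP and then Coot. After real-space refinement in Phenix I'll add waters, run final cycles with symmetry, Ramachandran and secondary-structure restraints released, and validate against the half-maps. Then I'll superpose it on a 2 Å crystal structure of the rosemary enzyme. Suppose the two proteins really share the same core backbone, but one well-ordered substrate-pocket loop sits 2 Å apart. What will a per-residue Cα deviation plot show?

My first thought is whether releasing the Ramachandran and secondary-structure restraints could let the backbone wander enough to blur the comparison. That is a real concern at 3.5 to 4 Å, but at 2 Å the density defines side chains and most carbonyl orientations, while bond and angle restraints still apply. I'd expect shifts of roughly 0.1 to 0.2 Å in ordered regions. They would have to approach 1 Å to confuse this result, and a few imperfect torsion angles won't do that across a well-resolved core.

I also wonder about pixel size, because both half-maps share any magnification error and would validate a slightly misscaled model. A 1% error moves an atom 20 Å from the centre by 0.2 Å, and a 2% error moves it by 0.4 Å. That could raise the baseline towards the outside of a subunit, especially in a whole-oligomer fit, but it couldn't create or erase a local 2 Å displacement.

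So I expect a low, slightly uneven baseline, roughly 0.2 to 0.5 Å across the core, with a clear peak of about 2 Å at the substrate-pocket loop, tapering at the residues that anchor it. Flexible termini or crystal-contact residues may give additional spikes. I'd superpose one subunit at a time on its core Cα atoms, leaving the loop out of the fit, and the loop difference should stand out plainly.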